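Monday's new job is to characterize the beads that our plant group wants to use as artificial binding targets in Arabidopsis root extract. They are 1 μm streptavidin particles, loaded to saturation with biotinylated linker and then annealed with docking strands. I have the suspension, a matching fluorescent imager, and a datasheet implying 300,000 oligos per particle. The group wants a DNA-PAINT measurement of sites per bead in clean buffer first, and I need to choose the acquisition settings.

If I chose the imager concentration for 300,000 sites, I might see almost nothing. This preparation can leave only hundreds accessible. That figure comes from one bead product, and crowding is an untested explanation, so I need my own count.

I want about one event per site. Using n = k_on × c × t and the origami on-rate of 10⁶ M⁻¹ s⁻¹, I get 0.9 from 500 pM over 30 minutes. I'll take 100 ms frames and dilute if spots overlap. TIRF would show only the underside, so I need HILO with astigmatism.

After finding beads by autofluorescence, I'll isolate clouds with DBSCAN, drop misshapen ones and note the fraction resembling background. Localizations in successive frames become one event unless they lie farther apart than the mean lateral uncertainty.

Then I'll simulate different site numbers with my imager's kinetics and find which reproduces each bead's event total, roughly events divided by n.

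The answer should survive halving the movie and changing concentration, and noncomplementary beads should be much quieter. The group gets a distribution of origami-equivalent accessible sites.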